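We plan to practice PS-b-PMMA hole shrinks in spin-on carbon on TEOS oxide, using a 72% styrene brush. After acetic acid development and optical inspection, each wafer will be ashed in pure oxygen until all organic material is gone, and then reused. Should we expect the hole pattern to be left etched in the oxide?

Best answer: A shared brush on unlike walls and floors can leave them favoring different blocks, so that one block coats the bottom and traps its partner above. In your stack, PMMA-wetting oxide inside PS-wetting carbon may well leave tens of nanometers of PS under each opening. That matters when the openings must admit an oxide etchant.

Your sequence contains no such etchant. Neither acetic acid nor oxygen ashing appreciably etches silica, so open and plugged holes give the same answer. Any plug is also organic, and goes with the template in a complete ash.

Expect essentially flat, unpatterned oxide. Ash to completion as planned, give the wafers your normal clean, and reuse them.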